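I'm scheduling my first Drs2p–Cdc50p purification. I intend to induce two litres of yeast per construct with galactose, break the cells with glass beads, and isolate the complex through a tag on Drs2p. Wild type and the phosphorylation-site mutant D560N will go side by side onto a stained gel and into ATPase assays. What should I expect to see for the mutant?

You're treating a protein with one function removed as though it will be normal in every other respect. A single part often has more than one job, however, and altering it affects them all. Some bacterial small RNAs use the same bases to grip two sites on a messenger, so a mutation aimed at one contact silently breaks the other as well.

For you, the intended loss is phosphorylation, and the additional one is accumulation of the complex. Expect faint bands and no lipid-stimulated activity, probably with some background hydrolysis. That could pass for a successful control, but a tube with hardly any complex says little about which protein is active in the wild-type sample.

D560N is known to express both Drs2p and Cdc50p at very low levels, possibly because they associate less well. A better purification won't recover protein that the cells don't contain. Make E342Q your control instead: it is blocked in dephosphorylation, retains Cdc50p and gives wild-type yields. Check both subunits by blotting equal membrane protein from small cultures. If you also need D560N, measure its yield per litre as a fraction of wild type's, and divide your two litres by that fraction.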